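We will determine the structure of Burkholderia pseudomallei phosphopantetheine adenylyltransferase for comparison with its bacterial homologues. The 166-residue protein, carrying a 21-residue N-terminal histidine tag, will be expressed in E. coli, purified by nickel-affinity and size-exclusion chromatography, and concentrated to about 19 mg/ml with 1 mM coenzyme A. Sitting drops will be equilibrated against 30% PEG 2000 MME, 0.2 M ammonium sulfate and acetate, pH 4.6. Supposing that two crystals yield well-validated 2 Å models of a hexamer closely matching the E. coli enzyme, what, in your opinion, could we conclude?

If these models validated well and still misled me, I would suspect something both crystals share, since agreement between them couldn't expose it. The uncleaved tag is one candidate. Twenty-one extra residues on each subunit could affect lattice contacts or a nearby terminus, but such tags are usually disordered. To overturn the comparison, the tag would have to create both the fold and the subunit interfaces independently seen in the E. coli enzyme. That is very implausible. A tag artefact would be a much better explanation for an unexpected difference than for a close match.

The other shared feature is the chemical environment. At pH 4.6, with sulfate and added coenzyme A, active-site side chains and loops may adopt a particular state, and sulfate can occupy phosphate sites. Coenzyme A is also only roughly equimolar with the subunits, which are near 0.9 mM, and ligand can carry over from expression. I would therefore identify whatever is bound from the density. These effects could readily alter local details, but would hardly manufacture the conserved architecture.

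I would conclude that the B. pseudomallei enzyme has the conserved bacterial PPAT fold, a Rossmann-like nucleotide-binding domain, and forms the same hexamer, a dimer of trimers, which is very probably its biological assembly. Conserved active-site residues would support a shared catalytic mechanism and make the homologues useful guides for inhibitor design. Equal kinetics, feedback regulation or inhibitor affinity would still need biochemical measurements.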